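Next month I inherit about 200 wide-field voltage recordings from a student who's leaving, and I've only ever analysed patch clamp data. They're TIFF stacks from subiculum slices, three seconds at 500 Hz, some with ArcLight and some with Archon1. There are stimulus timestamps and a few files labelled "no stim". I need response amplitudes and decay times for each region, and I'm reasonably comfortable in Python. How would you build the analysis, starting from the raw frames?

I'd reduce each stack to one trace per region, then treat those much like patch sweeps. Before the student leaves, build a table of file, animal, slice, sensor, stimulus, light source and level, and camera offset, and ask how timestamps align with frames and which "no stim" files belong to which recordings. Develop the analysis on a few files per sensor before running all 200.

Load stacks with tifffile, convert to float and check for 1,500 frames, saturation and movement. Subtract the camera offset, and register with scikit-image only if needed. Draw anatomical regions on the mean image in napari and average their pixels, since picking the most responsive pixels inflates amplitudes.

Next, correct bleaching for both sensors. Archon1 is photostable in laser-lit single cells, but lamp-lit slices can lose several percent per sweep, possibly from fading background. That can exceed the response, so check the raw loss in your "no stim" files. Fit one or two exponentials to the matching "no stim" trace, scale that curve to your pre-stimulus baseline, and use it as F0 in (F - F0)/F0. Without a match, fit the recording itself, excluding the response and its tail, which can last a second. Check that the correction flattens a separate "no stim" sweep, since leftover slope biases decay times. Avoid high-pass filtering, which distorts decays. Flip the ArcLight traces, because it dims on depolarisation while Archon1 brightens, then align and average repeats.

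Measure amplitude in a short window around the peak of lightly smoothed data. For decay, I'd report time from peak to half amplitude, adding a tau from scipy's curve_fit on unsmoothed data where one exponential fits well. Run the same measurements on "no stim" files with dummy timestamps to get your noise floor, and only report decays for responses well above it. Save a plot of the raw trace, baseline and fit for every file, as this catches most mistakes.

Keep the sensors separate, because their sensitivities differ and ArcLight's kinetics, in the tens of milliseconds, lengthen fast decays. Archon1 is much faster, but at 2 ms per frame, decays under about 10 ms are poorly constrained. Report percent ΔF/F, since these population signals don't convert to millivolts, and summarise by animal or use a mixed model.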